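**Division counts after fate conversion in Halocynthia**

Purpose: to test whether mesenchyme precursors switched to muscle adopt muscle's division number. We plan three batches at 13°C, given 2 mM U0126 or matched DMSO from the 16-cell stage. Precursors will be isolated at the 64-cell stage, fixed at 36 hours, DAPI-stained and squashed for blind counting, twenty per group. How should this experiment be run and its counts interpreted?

Do not run this at 2 mM. Use about 2 µM U0126, and check whether the written figure is a unit error or the stock concentration.

U0126 blocks MEK at low micromolar levels, which prevents the FGF induction of mesenchyme and lets the precursors become muscle. At 2 mM, roughly 0.8 mg/mL, it is far beyond its solubility in seawater and will precipitate. Dosing from a 10 mM stock would also give 20% DMSO, wrecking both groups. A stronger stock would reduce the solvent but still leave a saturated drug suspension. Because poisoned cells divide less, toxicity could give the very result expected from conversion, and matched DMSO would not control for the drug's share of it.

Dilute a 2 mM stock 1:1000, with 0.1% DMSO as the control. Confirm that cleavage stays on schedule to the 64-cell stage, and isolate the same identified blastomere throughout. Include muscle precursors with and without drug, both to set the reference count and to reveal any general inhibition of division. Stain some partial embryos for myosin or acetylcholinesterase to confirm conversion.

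Convert each count to division rounds as log2 of the nuclear number, so that 8 nuclei means three rounds after isolation, and compare groups within each batch. If converted cells fall from the high mesenchyme count to the muscle range, while treated muscle divides normally, division number has followed the new fate.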